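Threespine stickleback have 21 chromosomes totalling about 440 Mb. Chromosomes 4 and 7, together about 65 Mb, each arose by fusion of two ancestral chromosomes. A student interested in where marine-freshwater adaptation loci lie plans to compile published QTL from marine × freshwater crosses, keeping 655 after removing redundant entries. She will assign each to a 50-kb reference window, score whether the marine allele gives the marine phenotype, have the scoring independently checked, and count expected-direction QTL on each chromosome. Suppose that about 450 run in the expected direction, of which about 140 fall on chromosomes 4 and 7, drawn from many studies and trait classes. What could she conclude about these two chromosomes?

Chromosome 4 carries Eda, the much-studied armour locus, so the first question is whether repeated mapping of one region could produce the excess. Chromosomes 4 and 7 make up about 15% of the genome and, by length, should hold about 66 of the 450 expected-direction QTL. They hold 140, or 31%, a 2.1-fold enrichment.

The remaining 375 Mb carries 310 QTL, a density that would give these two chromosomes about 54. Erasing the enrichment would therefore require roughly 85 of their 140 entries to be repeats, with no similar duplication elsewhere. That is unlikely when redundant entries have been removed and the rest span many studies and trait classes. Imprecise mapping matters little, since a QTL placed in the wrong 50-kb window is still on the right chromosome.

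She can conclude that the two fused chromosomes together carry about twice their share of mapped QTL for marine-freshwater divergence. This fits the idea that fusions help keep adaptive alleles linked, although the count does not establish whether the clustering arose before or after fusion.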